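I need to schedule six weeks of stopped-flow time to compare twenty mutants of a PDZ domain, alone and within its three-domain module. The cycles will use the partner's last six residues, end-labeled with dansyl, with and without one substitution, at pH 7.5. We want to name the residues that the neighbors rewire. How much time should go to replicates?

Every replicate would share one abbreviated version of the binding partner. Repetition shows how precisely I know that complex, but cannot reveal which findings depend on the abbreviation. I might spend six weeks sharpening differences peculiar to the dansyl hexamer, then present them as general effects of the neighbors.

Large distal couplings can vanish with a longer peptide of similar affinity, leaving the two maps more alike. Nobody knows why, or whether ours will, so that test belongs inside this booking.

Weeks one to three go to the hexamer. Weeks four and five go to a natively extended fifteen-residue pair, on both constructs, for my candidates and some near-zero controls. Week six goes to repeating several complete cycles. With errors near 0.1 kcal/mol per coupling, I will name only residues whose between-construct differences clear roughly 0.3 kcal/mol at both lengths.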